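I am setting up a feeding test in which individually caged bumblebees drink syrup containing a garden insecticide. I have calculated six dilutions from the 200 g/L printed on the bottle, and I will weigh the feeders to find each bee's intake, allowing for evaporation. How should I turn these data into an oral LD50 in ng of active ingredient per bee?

First find out what the bottle contains. Its strength may miss the printed value by ten percent or considerably more, and feeder weights cannot reveal that. A weak bottle would make the ingredient look safer than it is.

Have three well-mixed portions assayed by validated chromatography against a certified standard, and recalculate your dilutions from the result. Analyse each syrup as offered, too. Then calculate dose (ng/bee) = measured syrup concentration (ng/mg) × syrup consumed (mg), and estimate the LD50 from those doses.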